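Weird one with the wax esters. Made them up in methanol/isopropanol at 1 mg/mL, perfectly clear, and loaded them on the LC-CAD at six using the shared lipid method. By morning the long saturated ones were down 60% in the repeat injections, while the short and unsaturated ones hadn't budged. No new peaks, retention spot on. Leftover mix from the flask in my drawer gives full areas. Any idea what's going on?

The long saturated wax esters have most likely crystallised in the autosampler. Shared lipid methods often hold the tray at 4 to 10 °C, where these esters are poorly soluble in alcohols. Short and unsaturated ones stay dissolved, and your drawer flask never got cold.

Check the tray setting, then warm an affected vial, capped, to about 40 °C for ten minutes. Vortex, let it return to room temperature and reinject. Restored areas confirm it, even if you never saw crystals.

I'd try these fixes in order:

- Set the tray to 20 to 25 °C in your own copy of the method, after checking that nobody else's samples need it cold.
- If it must stay cold, dilute to around 0.1 mg/mL, provided the CAD signal is adequate.
- If you need the concentration, dissolve in a little chloroform or toluene and dilute with isopropanol, leaving out the methanol. Inject 1 to 2 µL to protect peak shape.

If warming doesn't restore the areas, empty the vial, rinse it with chloroform and analyse the rinse, since wax on the glass can be slow to redissolve.

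Repeat last night's measurements of the long saturated esters, including any samples calibrated against them. Next time, inject the mix every few hours and watch the ratio of a long saturated ester to a short one for early warning.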